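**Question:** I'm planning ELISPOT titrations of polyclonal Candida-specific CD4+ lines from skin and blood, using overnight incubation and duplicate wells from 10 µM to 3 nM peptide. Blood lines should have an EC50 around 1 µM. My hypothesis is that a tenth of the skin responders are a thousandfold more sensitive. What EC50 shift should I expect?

**Best answer:** You're summarising a whole population when the difference lies in one slice, and the rest will pull that summary towards no effect. Worm survival tests have this trouble: a diet that reduces early deaths can seem ineffective once late deaths are counted in.

Your ordinary nine-tenths will dominate, so expect about 0.8 µM for skin. You could be right and still reject your hypothesis.

The minority that EC50 misses appears as a low-dose tail. On your numbers, the dose giving 5% of maximum falls about fiftyfold. Continue diluting to 10 pM, and make your primary comparison the lowest concentration giving at least twice the unstimulated count. Bigger responses cross that threshold sooner regardless of avidity, so verify comparable backgrounds and see whether the tail survives rescaling every curve to 100%.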